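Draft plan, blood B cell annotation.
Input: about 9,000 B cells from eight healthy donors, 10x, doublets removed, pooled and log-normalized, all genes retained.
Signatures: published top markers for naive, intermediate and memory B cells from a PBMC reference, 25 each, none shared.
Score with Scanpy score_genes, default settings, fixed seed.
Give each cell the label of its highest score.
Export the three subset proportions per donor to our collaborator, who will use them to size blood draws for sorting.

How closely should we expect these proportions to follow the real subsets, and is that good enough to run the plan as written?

Doublet removal and log-normalization should leave the subset structure largely intact, and roughly 1,100 cells per donor puts sampling error within about three percentage points. The signatures share no genes, so nothing is counted twice. The fixed seed makes the result repeatable, including any bias.

What does the scoring do besides summarize markers? It subtracts the average of control genes drawn from matching expression bins. With all genes retained and the default 25 bins, many bins hold nearly silent genes, while the top one spans everything from moderately expressed markers to the most abundant transcripts. Matching there is loose, so each signature can acquire its own offset. Markers chosen against other PBMCs may also include abundant general B cell genes, lifting one score in nearly every cell.

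Would perfect matching cure this? The controls are matched on averages in these B cells, so each score would then measure departure from this particular pool. If naive cells dominate, as is usual in healthy blood, a typical naive cell would score only modestly on its own signature. Nothing puts the three scores on a common scale.

Taking the highest score nevertheless treats them as comparable. Clear naive and switched memory cells may survive that, but intermediate cells share much of their expression with both, and a small offset could move many cells across a boundary. Because all donors share the same scoring, agreement among them would not expose the error. Its size cannot be predicted here, but it matters: overestimating the rarest subset twofold means drawing half the blood needed.

I would not rely on these proportions for draw volumes, so change the labeling step before exporting. Cluster the cells and label the clusters from TCL1A, IGHD, IGHM, CD27, TNFRSF13B and switched isotypes, following the collaborator's intended sorting gates as nearly as RNA allows. Since transcript labels still only approximate surface phenotypes, have the draws sized from the lowest donor frequency of the rarest subset.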